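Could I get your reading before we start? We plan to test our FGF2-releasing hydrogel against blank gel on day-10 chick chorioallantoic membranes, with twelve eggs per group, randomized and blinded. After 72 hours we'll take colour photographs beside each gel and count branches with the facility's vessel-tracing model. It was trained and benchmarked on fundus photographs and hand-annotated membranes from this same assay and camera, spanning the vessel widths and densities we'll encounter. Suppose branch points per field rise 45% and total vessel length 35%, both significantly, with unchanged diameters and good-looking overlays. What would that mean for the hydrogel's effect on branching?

The first thing I'd ask is whether the model could report more branches without more being there. A tracer that knew only retinas might mistake membrane texture for vessels or lose fine ones in crowded fields. Yours was also trained and benchmarked on annotated membranes from this assay and camera, across the widths and densities you expect. That covers the relevant failure, including overlapping vessels being counted as junctions, and the overlays agree with it.

FGF2 itself deserves a thought, because it can dilate vessels and stimulate fibroblasts. Dilation could bring previously invisible branches above the detection limit, but you would expect the visible vessels to widen too, and your diameters are unchanged. Fibroblast growth can thicken and cloud the membrane, which would tend to hide fine vessels and shrink your difference. Contraction strong enough to crowd a third more vessel length into each field should produce obvious puckering in the photographs, so it makes a poor explanation.

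The gel also presses on the membrane, wets it and can irritate it into a vascular response. Your blank gel does those things too, and because you photograph beside it, its optical properties hardly enter. Normal vascular development between days 10 and 13 is likewise shared by both randomized groups. Twelve eggs per group, with the egg as the unit of comparison, is reasonable for changes of this size.

Finally, the two measurements fit together. A 45% rise in branch points with 35% more length is what you'd expect from a denser network of similar calibre. Branches per unit length rise only about 7%, so most of the change is additional branched vasculature, with fairly similar spacing between junctions.

I would read that result, with good confidence, as showing that your FGF2-releasing hydrogel increases local vessel branching relative to blank gel, by about 45% per field at 72 hours, as part of an angiogenic response. Go ahead with the experiment as designed.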